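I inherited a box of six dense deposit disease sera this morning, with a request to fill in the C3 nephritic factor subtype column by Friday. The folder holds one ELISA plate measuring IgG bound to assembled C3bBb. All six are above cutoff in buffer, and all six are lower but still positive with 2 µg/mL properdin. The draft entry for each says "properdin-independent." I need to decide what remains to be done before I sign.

Only one properdin concentration was tested, and it is below circulating levels. Properdin-inhibited antibodies often remain positive there, and independent ones also lose signal, so my entries must read "undetermined."

I'll mix each serum 1:1 with normal serum and follow convertase activity on rabbit erythrocytes, with and without properdin blockade, scoring against healthy-donor cutoffs after each condition's control reaches background. Stabilization in both earns "independent," only with blockade "inhibited," and only without blockade "dependent." For support, I'll titrate properdin in the ELISA from zero past 4 µg/mL alongside functionally typed references.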